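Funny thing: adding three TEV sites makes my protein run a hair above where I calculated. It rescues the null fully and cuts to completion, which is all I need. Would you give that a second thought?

No, I would carry on. Three TEV sites add about 2.5 to 3 kDa, plus any linkers, and proteins commonly run slightly off their calculated mass because charge and composition affect SDS binding. Full rescue and complete cleavage are the tests that matter, and your construct passes both.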